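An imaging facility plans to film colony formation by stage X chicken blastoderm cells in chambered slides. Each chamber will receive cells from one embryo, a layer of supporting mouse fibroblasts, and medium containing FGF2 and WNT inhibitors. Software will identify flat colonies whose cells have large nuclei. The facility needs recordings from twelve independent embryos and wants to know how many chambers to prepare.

A chamber yields a recording only if its cells stay undifferentiated. If that happens with probability p, then N embryos give Np recordings on average, so N = 12/p.

The feeder largely sets p. Customary primary embryonic fibroblasts allow widespread differentiation, making p roughly 0.1 and N about 120. STO fibroblasts raise p to around three quarters or better, making N about sixteen.

Therefore, line the chambers with inactivated STO and add IWR-1, XAV-939 and 4 ng/mL FGF2. Film early, as maintenance is brief. These estimates are thinly supported, so check p on a practice slide.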